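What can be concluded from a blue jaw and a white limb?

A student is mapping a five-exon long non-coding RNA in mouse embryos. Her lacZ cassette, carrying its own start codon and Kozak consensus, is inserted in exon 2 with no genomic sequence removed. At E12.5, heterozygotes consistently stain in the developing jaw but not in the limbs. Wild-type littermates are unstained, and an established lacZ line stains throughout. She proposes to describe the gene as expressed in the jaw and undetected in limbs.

The interpretation follows from the events that produce the color.

1. Regulatory DNA determines where the locus is transcribed. That DNA includes the promoter and may include sequence inside the gene.

2. The transcript containing lacZ must be processed and translated to yield enzyme.

3. The enzyme must survive fixation and meet its substrate. Before saturation, we can write roughly: stain = background + (native transcription × reporting efficiency of the allele × detection efficiency).

4. It follows that stain tracks native transcription when background is low and both efficiencies are adequate. If the allele's efficiency is near zero, expressing tissue stays white however good the reagents are.

5. Deleting internal sequence could cause that loss by removing regulatory or splicing elements. This is the plausible, untested explanation at Hotair, where almost total replacement from exon 1 disables the gene without reporting it, while replacement from exon 2 reports properly. The direct evidence extends no further than that locus.

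6. The student's allele deletes nothing, and its first exon and intron lie intact ahead of the cassette. The loss described in step 5 has therefore not occurred. The cassette also supplies its own translation signals, and the blue jaw shows that enzyme is made.

7. Her controls address the other terms. Unstained littermates show negligible background, and the established line shows that detection works in limbs as well as jaw.

8. A difference in transcription is thus the straightforward explanation for the difference in color.

She should go ahead with the usual reading. She scores each tissue against wild-type littermates, makes the routine comparison with endogenous RNA at the same stage, as for any new reporter, and describes jaw expression with no detectable limb signal at E12.5. Nothing here calls for a redesigned allele.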